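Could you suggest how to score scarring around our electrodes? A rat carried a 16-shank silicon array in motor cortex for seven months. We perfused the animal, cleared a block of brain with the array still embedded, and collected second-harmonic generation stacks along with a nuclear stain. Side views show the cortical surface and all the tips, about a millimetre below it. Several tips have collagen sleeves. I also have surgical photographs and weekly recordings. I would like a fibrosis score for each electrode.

You can score those sleeves as encapsulation in the usual way.

The origin of tip collagen becomes doubtful when an array has been pulled out of the brain. Normal pia contains fibrillar collagen, and it can come away and cover the tips during withdrawal. That is when you would match its vessels to a photograph taken before insertion. Your array was fixed and imaged in place, with its tips visibly below the surface, so there was no withdrawal to move pia onto them. Vessel matching is unnecessary.

1. Define an equal sampling volume around each tip, keeping the scorer blind to recording quality.
2. Set the background from cortex at the same depth, away from the shanks, because signal weakens with imaging depth.
3. Exclude the walls of ordinary cortical vessels, then measure collagen volume and sleeve thickness.
4. Count nuclei in the same volumes to describe how cellular the sleeves are.
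5. Report each electrode's values beside its final recordings, noting that they all come from one animal.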